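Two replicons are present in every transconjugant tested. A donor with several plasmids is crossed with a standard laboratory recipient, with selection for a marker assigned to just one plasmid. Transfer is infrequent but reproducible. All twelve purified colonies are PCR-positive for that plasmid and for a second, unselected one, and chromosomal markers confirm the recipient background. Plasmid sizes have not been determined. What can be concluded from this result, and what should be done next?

In this recipient, transfer of the marker is strongly associated with the second plasmid, most likely because that plasmid supplies conjugation machinery the marked one lacks. The PCRs do not show whether the replicons are separate or joined. Nor does twelve out of twelve prove dependence, as it is compatible with co-transfer as low as about 78%, even if all the colonies arose independently.

There are two main explanations. The plasmids may fuse, through an insertion sequence or shared homology, and travel as a cointegrate, which fits the low frequency well. Alternatively, the second plasmid may mobilise the first in trans through the latter's own origin of transfer. Less probably, the marked plasmid transfers itself and the second is so efficient that it comes along anyway.

Size the plasmids first, comparing the donor, recipient and several transconjugants from separate matings by S1-PFGE, ideally with a probe for each replicon. One new band of roughly the combined size that binds both probes indicates a cointegrate. Two donor-sized bands indicate either separate transfer or a cointegrate that has since resolved. If PFGE is unavailable, go straight to long-read sequencing of total DNA from the donor and three or four transconjugants, at 50 to 100-fold coverage without size selection. Require reads spanning both junctions of any fusion, and confirm by PCR. Freeze isolates early, as cointegrates can resolve during passage.

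When transfer is rare, another recipient may yield different products, such as the marker transposed onto the second plasmid, even if both recipients are recA laboratory strains. This may not hold for your donor, so check before claiming a single route. Mate the same donor cultures with this recipient and one or two of different lineage, and type 20 to 30 colonies from each for the marker and every replicon.

Next, transform each kind of product into one plasmid-free host and mate with a differently marked recA recipient and the original one. Much more frequent transfer with both replicons still linked supports a rarely formed cointegrate that then conjugates efficiently, whereas some progeny carrying only the marked plasmid favours mobilisation in trans. Screening recipients that were not selected for the marker will show whether the second plasmid commonly travels alone.

To establish dependence, test a donor carrying only the marked plasmid, then add the second back, both intact and as a transfer-defective mutant in separate strains. If the route remains unclear, delete the marked plasmid's predicted origin of transfer, which should abolish mobilisation in trans while sparing transfer by fusion.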